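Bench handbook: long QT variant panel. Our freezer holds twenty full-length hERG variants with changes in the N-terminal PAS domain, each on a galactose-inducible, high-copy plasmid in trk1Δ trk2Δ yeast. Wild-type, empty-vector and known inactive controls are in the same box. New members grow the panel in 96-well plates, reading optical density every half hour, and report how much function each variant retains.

1. Prepare galactose medium, buffered to pH 6.0 without potassium, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Do not default to 1 mM, where even normal hERG looks dead. Rescue is expected around 5–10 mM, but findings vary among labs and need confirming here.
2. Pregrow wild type and empty vector in 100 mM KCl, wash well and inoculate the series at OD 0.05. Leftover potassium would distort the threshold.
3. Read for four to five days at room temperature, because rescue at 30°C needs separate verification.
4. Fit ln(blank-corrected OD) against time, and subtract the empty-vector slope from the wild-type slope. Pick the concentration giving the biggest repeatable gap while empty vector hardly grows. hERG supplies little potassium, so this lies just beneath the host's own threshold.
5. Run the panel at that concentration with all three controls. The inactive allele checks that growth depends on a working channel.
6. Run it at 100 mM too, since slow growth there points to toxicity or a sick culture.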